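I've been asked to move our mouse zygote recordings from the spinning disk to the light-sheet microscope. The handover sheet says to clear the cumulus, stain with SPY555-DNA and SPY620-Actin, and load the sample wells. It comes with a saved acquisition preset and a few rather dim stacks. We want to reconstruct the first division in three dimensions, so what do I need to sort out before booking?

Changing optics won't put more dye into the embryos. These still have their zonae, which I'd have thought harmless for such small molecules, but stripping is said to improve labeling substantially. I'll give them acid Tyrode's only until I see the zona dissolve, wash straight into successive KSOM drops, then stain and load gently.

That makes the preset suspect, since it was chosen for intact embryos. I'll set exposure on stripped ones, leaving room for chromosome condensation. With only one lab's word for the benefit, I'll also image both preparations under identical, unsaturated conditions.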